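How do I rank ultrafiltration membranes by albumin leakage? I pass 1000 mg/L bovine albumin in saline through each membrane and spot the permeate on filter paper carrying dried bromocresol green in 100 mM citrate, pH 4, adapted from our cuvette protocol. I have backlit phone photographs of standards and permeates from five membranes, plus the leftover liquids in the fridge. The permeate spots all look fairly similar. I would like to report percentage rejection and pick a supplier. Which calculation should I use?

Rejection is 100 × (1 − permeate concentration ÷ feed concentration), but I would remeasure those liquids before calculating it. Your paper may be too insensitive to tell the membranes apart.

Cuvette recipes keep the pH low so that the dye stays yellow without protein. Once bromocresol green is dried on cellulose, going up about one unit can make the calibration two to three times steeper. Your citrate is also strong enough to flatten or bend this dye's response.

First, prepare new paper with 2.5 mM dye in just 10 mM citrate at pH 5, along with pH 4 and pH 6 versions. Run triplicate standards from zero to 1000 mg/L on all three in one sitting, reading the red channel at 15 minutes.

Next, compare their slopes, straight-line ranges and detection limits. The limit is 3.3 times the intercept's standard deviation divided by the absolute slope. A tinted blank is no reason to discard a paper. Be careful with pH 6, which can be steeper still but linear only at middling concentrations, a poor bargain for dilute permeates.

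Then test a few citrate strengths around 10 mM. Expect to lose roughly a third of the slope by 50 mM. If you move far from the starting strength, repeat the pH comparison.

After that, compare standards in fresh saline with standards in protein-free saline that has passed through a membrane, and check recovery from spiked permeates. Any buffer carried into a sample can override the dried citrate and imitate leakage.

Finally, measure feeds and permeates beside fresh standards, diluting into the linear range where necessary. For undetectable permeates, report rejection as greater than 100 × (1 − detection limit ÷ feed concentration), and leave those membranes tied.

The evidence for these settings is narrow, so trust your side-by-side curves over my approximate ratios.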